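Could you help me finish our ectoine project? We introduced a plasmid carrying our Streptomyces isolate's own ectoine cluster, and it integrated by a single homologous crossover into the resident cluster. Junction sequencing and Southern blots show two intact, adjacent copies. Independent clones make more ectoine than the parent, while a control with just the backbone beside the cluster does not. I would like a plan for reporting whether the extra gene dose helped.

Go ahead with the standard comparison. Had the plasmid entered a distant phage attachment site, its new surroundings could have explained the increase. Support for that effect is sparse and inconsistent across labs, so you would test it with a single copy there and the native cluster deleted. Your crossover kept both copies at home, making that control unnecessary.

Ferment the independent clones, parent and backbone control together, and confirm that the duplication persists at harvest. Report the gain over the backbone control with a confidence interval. A reproducible increase supports dosage.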